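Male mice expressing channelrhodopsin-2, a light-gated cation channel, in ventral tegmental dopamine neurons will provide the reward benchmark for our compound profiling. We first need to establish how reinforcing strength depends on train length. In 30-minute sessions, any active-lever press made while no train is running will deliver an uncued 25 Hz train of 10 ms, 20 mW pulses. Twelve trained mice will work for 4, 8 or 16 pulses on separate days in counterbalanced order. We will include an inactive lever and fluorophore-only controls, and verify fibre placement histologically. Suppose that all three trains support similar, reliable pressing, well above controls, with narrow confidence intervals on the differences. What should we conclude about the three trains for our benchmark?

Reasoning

Pressing well above controls suggests that all three trains reinforce. Light and heating could influence behaviour, but fluorophore-only mice receive the same light per train, and the inactive lever should expose general hyperactivity. Counterbalancing spreads order effects evenly. None of those worries me much.

The harder step is getting from equal pressing to equal strength. At 25 Hz, the trains last about 0.16, 0.32 and 0.64 seconds. Each costs one press, and another is available as soon as it ends. The mouse therefore controls how much stimulation it gets, and can string short trains together into something resembling a longer one. Train length also changes how long the lever is ineffective. If a mouse waits out each train, the longest leaves it the least time to press, which could offset greater motivation. That would matter during rapid bouts, though much less if presses were several seconds apart.

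Even without that offset, a reward this cheap may saturate the measure. Once four pulses are enough to keep a mouse working at its comfortable maximum, sixteen cannot make it press faster, however much more it values them. Pulses of 20 mW should recruit many dopamine neurons, so this seems quite plausible. Narrow confidence intervals would not help, because rates pressed against a ceiling can agree very precisely.

Could the reward itself saturate at four pulses? It could, although dopamine release generally grows with pulse number over this range. True saturation and a ceiling on performance would both give the flat result, and these sessions cannot separate them.

I would conclude that all three trains are reinforcing, with their relative strength still unknown. I am confident that equivalence has not been shown, and the risk is a benchmark that scores quite different rewards as identical. Before adopting one, I would compare the trains on a progressive-ratio schedule, using the same lockout from train onset for each, to see how much work each will sustain.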